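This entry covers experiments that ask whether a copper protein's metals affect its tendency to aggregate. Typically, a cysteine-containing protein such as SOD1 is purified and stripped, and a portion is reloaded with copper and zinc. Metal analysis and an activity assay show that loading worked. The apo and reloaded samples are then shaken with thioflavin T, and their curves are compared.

1. Reserve some protein before stripping, and measure its metals. Added copper can irreversibly oxidize free cysteines while leaving metal content and activity normal, so you need a control that was never reloaded.
2. Count thiols in all three preparations. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours), then run SDS-PAGE. Each label raises the band. Compare with the reserved protein, because buried cysteines may label incompletely.
3. If labeling falls, look for +32 or +48 Da by intact mass spectrometry, which indicates added oxygen. Reduce, remove the reductant and relabel to test reversibility.
4. Assay reloaded protein under conditions that aggregate the reserved protein, such as shaking SOD1 at pH 3 in 1 M guanidine. Strip it again and repeat, because protection by metal should leave with the metal.
5. Credit the metals only if thiols survive and aggregation returns. Otherwise, compare reserved with apo-protein and report occupancy. Oxidation is only correlated with blocked aggregation, so do not claim it as the proven cause.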